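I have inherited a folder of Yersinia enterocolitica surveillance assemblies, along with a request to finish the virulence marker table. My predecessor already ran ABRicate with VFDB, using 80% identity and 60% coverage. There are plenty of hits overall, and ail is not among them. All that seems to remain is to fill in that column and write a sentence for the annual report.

Would this output look any different if my isolates had ail? Possibly not. That setup can lose every carrier in this species, probably through a divergent reference, while other virulence genes show up normally. Borrowing Y. pseudotuberculosis as a control won't help, since its ail can be detected regardless. I need a known Y. enterocolitica carrier, run exactly the same way. If that draws a blank, the inherited negatives are unusable. I'll also annotate the assemblies and compare candidates with this species' own ail. For now, I'm writing "undetermined" in the column.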